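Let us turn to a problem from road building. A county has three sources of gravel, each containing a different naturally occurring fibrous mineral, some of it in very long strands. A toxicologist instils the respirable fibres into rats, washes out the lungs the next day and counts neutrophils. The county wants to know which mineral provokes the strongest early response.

Ordinarily we would put the highest count first, but a wash samples only loose cells in spaces it can reach. Long fibres may congest the lung and hold cells back, so the worst mineral could finish second. That mechanism is unproven, and nobody knows how often the order flips. You therefore check. Reserve rats in each group, fix their unwashed lungs on that same day, and grade all lobes blind for infiltration, thickening and early granulomas. Accept the order when slides and counts agree. If badly damaged lungs accompany a middling count, leave that mineral's position open.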